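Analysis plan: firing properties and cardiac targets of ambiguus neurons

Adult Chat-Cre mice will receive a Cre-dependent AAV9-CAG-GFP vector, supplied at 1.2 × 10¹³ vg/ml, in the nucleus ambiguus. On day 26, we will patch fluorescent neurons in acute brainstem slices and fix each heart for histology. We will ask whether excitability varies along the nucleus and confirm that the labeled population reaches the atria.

Dilute the vector tenfold in cold sterile PBS, then inject 50 nl at each of three sites along the nucleus. Although neat stock is tempting for finding cells, AAV in the ventrolateral medulla can reportedly cause sudden toxicity after two to three weeks, ahead of our recording day. The reduced dose, 1.8 × 10⁸ vg, should still reveal cardiac axons after immunostaining. Because its safety rests on practical experience alone, pilot mice will be checked daily through day 26, and their slices will show whether native fluorescence suffices for patching.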